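Sorting for cells that carry A2B5 and lack PSA-NCAM is meant to purify glial progenitors, and in spinal cord it does. In embryonic rat dorsal forebrain, however, neurons have the same surface profile and make up most of the harvest. Stricter sorting reports excellent purity while retaining them.

Plankton surveys meet a similar difficulty. Primers used to detect the diatom genus Pseudo-nitzschia also match a cold-water diatom outside that genus. In Arctic samples its product passes the size filter, and apparent diversity rises. Each rule is specific only among the things against which it was tried.

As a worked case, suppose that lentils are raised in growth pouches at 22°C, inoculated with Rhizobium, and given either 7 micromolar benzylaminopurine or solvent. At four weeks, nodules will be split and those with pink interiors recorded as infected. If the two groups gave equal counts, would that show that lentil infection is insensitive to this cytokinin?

A criterion learned in one setting is again being exported to another. Anything new that satisfies it will be absorbed into the intended class. Here the treated root is the unfamiliar territory, and the possible counterparts of the neurons and the stray diatom are pseudonodules, outgrowths induced by the hormone itself. If pink, they could replace lost nodules in the count and hide inhibition.

In chickpea, mature cytokinin-induced pseudonodules can have both pink centres and peripheral vasculature without rhizobia, so splitting them cannot establish infection. The evidence is limited to that species, and for lentil this is only a suspicion. Equal counts remain inconclusive until it is checked.

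Add uninoculated lentils given the hormone, and uninoculated solvent controls to reveal contamination. Section structures of every colour through the centre and stain with 0.05% toluidine blue at pH 4.4, using nodules from inoculated solvent plants as the positive reference. Large central cells with dark purple contents mean infection; only smaller cells with clear interiors, across several sections, mean none. Rely on colour only if it agrees with these sections.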